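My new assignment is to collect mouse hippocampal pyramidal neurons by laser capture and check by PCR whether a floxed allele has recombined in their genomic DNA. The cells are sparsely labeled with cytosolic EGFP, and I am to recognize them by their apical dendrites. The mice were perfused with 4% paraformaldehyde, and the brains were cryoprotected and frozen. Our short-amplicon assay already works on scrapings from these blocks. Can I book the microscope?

Is there any reason to change reporters? Soluble EGFP disappears when unfixed frozen sections thaw and air-dry, apparently because it escapes through broken membranes. That is when seeing dendrites calls for a transmembrane fusion such as ChR2-YFP. These brains were fixed before freezing, though, so the EGFP is crosslinked in place, and they are the very brains I'll capture from. The existing label will do. I'll book the session, section as usual, choose cells by their apical dendrites and run our established PCR with its normal controls.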